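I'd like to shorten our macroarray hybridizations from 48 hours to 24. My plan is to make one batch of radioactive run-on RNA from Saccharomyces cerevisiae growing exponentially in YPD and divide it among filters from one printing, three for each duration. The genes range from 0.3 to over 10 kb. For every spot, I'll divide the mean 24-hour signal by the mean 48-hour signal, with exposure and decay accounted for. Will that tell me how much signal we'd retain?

A hasty ranking of different genes on these filters would take the weak signal of long ORFs at face value. Yeast macroarray run-on falls with length more steeply than Pol II ChIP, so such rankings call for subtracting the gap between the assays' length curves.

Your ratios, though, compare each probe with itself using a single batch of labeled RNA. Whatever length did to a gene's labeling is identical in numerator and denominator, and cancels. Run the six filters and use your plain spot ratios as the fraction retained at 24 hours.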